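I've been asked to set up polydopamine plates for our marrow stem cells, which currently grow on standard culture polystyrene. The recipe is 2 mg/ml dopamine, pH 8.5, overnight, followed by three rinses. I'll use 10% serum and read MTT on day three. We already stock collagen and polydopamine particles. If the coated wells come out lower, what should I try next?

My instinct would be to hunt for something poisonous leaching out. But this is a material the cells sit on, and I'd be judging it by one late total. Such a total can fall without any cell being harmed, and testing a material in suspension misses whatever depends on growing against it.

So I could call the plates toxic, clear the particles, and waste weeks on extra rinses.

What fits better is that a thick, unmodified polydopamine layer can improve attachment to good plastic while slowing division through contact. I'd see an advantage for roughly 12 hours and a deficit over 24–72, with fewer cells but normal activity in each. The free material doesn't do this. The reason is unknown, and not every lab sees it, so I need my own evidence.

I'll sample at 6, 24, 48 and 72 hours, seeding 3,000 cells per 96-well position, and pair MTT with DNA content and EdU. Cell-free coatings exposed to MTT and formazan will check for interference. If signal per cell holds while EdU falls, I'll try grafting collagen onto the coating, since serum won't substitute for it.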